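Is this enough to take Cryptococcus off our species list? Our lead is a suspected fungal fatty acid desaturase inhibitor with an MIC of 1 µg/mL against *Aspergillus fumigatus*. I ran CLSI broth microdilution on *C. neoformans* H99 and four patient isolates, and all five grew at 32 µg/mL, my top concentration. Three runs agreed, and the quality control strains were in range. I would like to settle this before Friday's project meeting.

CLSI plates sit in air, with about 0.04% CO2, whereas tissue has about 5%, which alters cryptococcal membranes and can make an apparently inactive compound inhibitory. Repeating the same assay cannot reveal that.

Inoculate two plates from one suspension. Incubate one in air and one in 5% CO2, both at 35°C for 72 hours, and read each against its own well-grown control. Keep the species if the CO2 MIC approaches your *Aspergillus* value, and deprioritize it if both plates are negative. Evidence covers few compounds, so yours needs its own measurement.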